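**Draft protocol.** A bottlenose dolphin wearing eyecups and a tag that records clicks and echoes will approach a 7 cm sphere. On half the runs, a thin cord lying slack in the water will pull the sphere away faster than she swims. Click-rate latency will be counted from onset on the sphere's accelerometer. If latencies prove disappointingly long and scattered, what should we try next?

**Comments.** There is play between the drive and the object being watched. Taking up play produces motion that an attached sensor can feel before an observer has any cue, adding a delay that may differ on every run.

With porpoises, cord tightening and sphere rotation can trip the accelerometer about 100 ms before echo range reverses. The echo barely changes meanwhile, so the animals probably miss that motion. I suspect the same here, in which case you could mistake variable slack for an inattentive dolphin. Before retraining her, check the timing, which should shorten and tighten if slack is responsible.

1. Build echograms from her tag, filtering to suit dolphin clicks.
2. Keep runs with a sharp V in target range, and reset zero to its apex.
3. Measure the accelerometer's lead on each run, without assuming the porpoise value, and check that echo strength and slope barely change during it.
4. Recalculate latency, and use the accelerometer to grade pull strength, as gravity-free root-mean-square acceleration over 500 ms from the first transient.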